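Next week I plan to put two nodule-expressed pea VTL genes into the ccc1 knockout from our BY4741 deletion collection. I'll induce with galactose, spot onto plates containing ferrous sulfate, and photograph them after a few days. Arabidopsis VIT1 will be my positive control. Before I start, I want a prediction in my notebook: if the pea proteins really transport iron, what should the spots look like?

Most people would reach for the collection strain, as I was about to, and expect any active transporter to grow like VIT1. I can't predict that. Medicago VTL4 and VTL8 show no rescue in BY4741 Δccc1, although both rescue the same deletion in the W303 derivative DY150. The reason is unknown. My pea proteins needn't behave the same way, but they could be functional and still look just like empty vector. Healthy VIT1 spots wouldn't tell me that the plate could reveal a VTL.

Even in DY150, the Medicago rescue is partial. My prediction for a similar protein there is growth further down the dilution series than the empty-vector mutant, but short of wild type.

That changes my preparations. I'll request DY150, its Δccc1 mutant and a VTL8 plasmid to run beside VIT1. The genes go into pYES2, and fivefold dilutions go onto uracil-free synthetic galactose plates with and without 5 mM FeSO4. If I try BY4741 while waiting, I'll enter any negative as inconclusive and repeat it in DY150.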